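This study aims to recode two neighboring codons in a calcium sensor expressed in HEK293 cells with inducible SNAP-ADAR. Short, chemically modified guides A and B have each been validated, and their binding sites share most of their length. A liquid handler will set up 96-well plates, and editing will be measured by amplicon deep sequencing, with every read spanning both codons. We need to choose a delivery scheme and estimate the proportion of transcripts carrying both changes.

**Starting scheme.** We will deliver A and B in one transfection mix. Sequential dosing or a dual-site guide would add work on the assumption that stabilized guides remain bound. They appear instead to dissociate and leave their edit behind, so both can use the same sequence in succession.

**Conditions.** The editor will be induced from 24 hours before transfection onward. Each well will receive 50,000 cells by reverse transfection in 150 µL, with each guide at its validated dose, nominally 2 pmol. We will prepare A+B, A+N and B+N in independent replicates, where N is a non-overlapping guide that also recruits the editor. N matches the demand on the enzyme pool, to which guides attach covalently. Wells with only A or only B will provide reference yields.

**Measurement.** All wells will be harvested together. Residual guides will be sequestered with complementary DNA before reverse transcription. Each site's yield will be G/(A+G), calculated from base counts.

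**Decisions.** We will apply three rules.

1. If both yields in A+B match their N controls within replicate variation, we will adopt the single mix.
2. If yields fall below the references with either partner, we will suspect limiting enzyme or delivery and titrate the dose.
3. If a yield falls only in A+B, we will infer interference and then try staggering or redesign.

**Double editing.** We will report the fraction of reads with G at both targets. For site yields p and q, this must lie between max(0, p+q−1) and min(p, q). The product pq will be shown only as the expectation under independence.

**Scope.** Evidence that overlapping guides coexist is limited, and their brief binding is inferred, which is why the N controls are required. Success would show that co-transfection is adequate here without proving it optimal. We will not extend the conclusion to long encoded guides, much tighter-binding chemistries or endogenous ADAR.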